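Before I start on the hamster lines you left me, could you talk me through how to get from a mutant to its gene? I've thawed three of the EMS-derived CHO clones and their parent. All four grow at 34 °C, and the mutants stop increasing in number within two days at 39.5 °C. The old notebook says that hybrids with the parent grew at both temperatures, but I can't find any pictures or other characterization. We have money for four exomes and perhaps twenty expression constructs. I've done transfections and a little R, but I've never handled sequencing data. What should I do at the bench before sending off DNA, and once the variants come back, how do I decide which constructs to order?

Find what each mutant has that the parent lacks, then test which wild-type cDNA restores growth at 39.5 °C. The hybrids suggest recessive mutations, so this should work.

Before sequencing:

- Subclone, freeze stocks and repeat the growth curves, with photographs and DNA-content profiles.
- Stain DNA, tubulin and actin after a day at each temperature to see what fails.
- Plate a million cells at 39.5 °C to count revertants, your rescue background.
- Fuse the mutants pairwise. Hybrids that fail when warm suggest a shared gene.

Send DNA from all four lines grown at 34 °C. Check that the provider can capture hamster exons, and otherwise price 30× genomes. Ask for joint variant calling and an annotated table to filter in R.

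Then choose constructs:

- Remove parental variants and keep coding or splice changes, including stops and frameshifts.
- Favor genes with no normal allele left, including those with two different hits. Keep single heterozygotes in reserve, since the other copy may be silent.
- Rank by fit to the phenotype, then conservation. Missense changes in essential genes are the usual winners, but some genes are needed only when hot. Include good matches with truncations or damaging substitutions even if the gene is dispensable at 37 °C, where essentiality is usually scored.

Inspect the reads in IGV and order four cDNAs per mutant, saving eight for another round. Transfect at 34 °C, shift after two days and compare colonies with empty vector after two weeks. Confirm a hit by showing that the mutant cDNA rescues less well or, better, by correcting the endogenous mutation. For a suspected null, knock out the gene in the parent at 34 °C and check for failure at 39.5 °C.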